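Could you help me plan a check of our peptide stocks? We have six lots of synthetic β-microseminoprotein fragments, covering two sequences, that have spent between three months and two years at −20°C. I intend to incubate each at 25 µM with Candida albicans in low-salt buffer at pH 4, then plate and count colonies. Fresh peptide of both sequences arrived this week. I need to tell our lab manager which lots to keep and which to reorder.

The usual check compares peptide with buffer alone, and it can make you throw away good material. Calcium binds these peptides and blocks killing, even in acid. Stored lots can look dead, probably because they pick up traces of it, and leaving calcium out of your buffer does not remove what is already bound. EDTA can restore killing, so test with it before rejecting anything.

1. Prepare replicate tubes of about 10,000 cells in your buffer, matching volume and pH throughout.
2. For each lot, test 25 µM peptide alone and 25 µM peptide premixed with 25 µM EDTA. The premixed tube matters most.
3. Run buffer alone and 25 µM EDTA alone as shared controls. You need the latter because EDTA can itself inhibit fungi.
4. Include fresh peptide of each sequence with EDTA. This confirms the dose and timing and sets that sequence's pass mark.
5. Incubate for four hours at 37°C, plate, and count.
6. Calculate percent killing as 100 × (1 − treated colonies / control colonies). Compare peptide alone with buffer, and the premix with EDTA alone.

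Keep every lot that passes either comparison, and label those that need EDTA. Retest failures, including a tube with 50 µM EDTA and its own EDTA-only control. Reorder only when a lot fails repeatedly while fresh peptide kills and EDTA alone does not.

To check a rescue, add 0.5 mM calcium chloride to one premixed tube and 0.5 mM magnesium chloride to another. Only calcium should abolish killing. This is worth doing because calcium's role in storage losses is inferred, and it is not known how completely activity returns. EDTA will not repair a degraded lot.

If any planned experiment cannot contain a chelator, choose its stock by the peptide-alone result.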